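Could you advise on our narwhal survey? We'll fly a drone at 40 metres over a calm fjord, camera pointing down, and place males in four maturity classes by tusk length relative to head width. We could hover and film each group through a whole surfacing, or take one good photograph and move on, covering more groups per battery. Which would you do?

I'd hover. You're measuring something long and straight whose angle you can't control, and any slope away from the picture plane makes such an object look shorter without making it look wrong.

A surfacing narwhal pitches, which from overhead trims the tusk but leaves head width alone. I'd therefore suspect that single photographs would give you too many immature males. How many I can't say, since a 10-degree slope costs under 2% and a 30-degree slope about 13%.

Don't trust a frame just because it looks good. Step through each surfacing and measure where the tusk is closest to horizontal, with its tip visible. On a subset, classify the first usable frame too. If slope matters, the chosen frames should move males upward. Combine classes that trade many animals, and describe any single-photo scores as likely to be low.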